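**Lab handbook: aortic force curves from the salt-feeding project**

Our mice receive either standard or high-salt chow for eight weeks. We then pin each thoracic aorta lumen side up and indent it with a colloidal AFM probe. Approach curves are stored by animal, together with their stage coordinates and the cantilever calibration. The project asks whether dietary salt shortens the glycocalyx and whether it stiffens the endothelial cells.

1. **Collect randomly placed grids.** Use a 4.5 µm diameter bead, 3 µm spacing and 0.5 nN peak load. Retain curves without a modulus plateau, because excluding them can remove bare sites.

2. **Obtain two moduli.** Fit F = (16/9)E√R δ^(3/2) near contact (shallow) and near peak load (deep), with bead radius R and indentation δ. Covered and bare sites need different ones.

3. **Fit a provisional brush everywhere.** From the deep fit and its contact position Z₀, compute h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the tissue. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 for length L and grafting density N.

4. **Classify before averaging anything.** This matters most. Bare cells often stiffen with depth, producing a false short brush and a high modulus, so even a pooled median makes lost coverage resemble thinning. Fit a two-component Gaussian mixture to log deep modulus and log L, using hundreds of curves and the best of many random starts. Give each curve its likeliest label: long and soft is covered, while short and stiff is bare.

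5. **Check the split, since the algorithm always makes one.** Labels should map into patches, and covered sites should have shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion should enlarge the bare class while barely moving the centers.

6. **Keep only meaningful parameters.** Covered sites contribute L, N and the deep modulus. Bare sites contribute only the shallow modulus, because they have no brush to measure.

7. **Summarize each mouse.** Report covered fraction, covered-site length and both cell moduli, averaging lengths and moduli logarithmically. Add effective coverage, the covered fraction times mean covered-site NL. Coverage can drop while length holds steady.

Validation is limited and lacks staining, so "bare" means that no brush was mechanically detectable.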